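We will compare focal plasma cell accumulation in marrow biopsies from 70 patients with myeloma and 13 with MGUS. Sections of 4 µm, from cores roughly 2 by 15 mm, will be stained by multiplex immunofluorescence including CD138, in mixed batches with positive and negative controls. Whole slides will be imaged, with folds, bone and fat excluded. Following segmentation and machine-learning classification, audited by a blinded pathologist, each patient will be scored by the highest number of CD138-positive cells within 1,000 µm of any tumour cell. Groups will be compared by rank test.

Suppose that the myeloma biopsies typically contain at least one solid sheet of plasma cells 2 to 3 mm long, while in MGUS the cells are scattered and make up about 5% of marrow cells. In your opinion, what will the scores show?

A circle of radius 1,000 µm covers about 3 mm² and spans your core, so my first question is whether that choice could create the group difference. A large window dilutes small clusters, and it could miss nests a few cells across. Your sheets, however, are 2 to 3 mm long and would fill much of it. At roughly 5,000 to 10,000 cells per mm², a sheet 1 to 2 mm wide would give something like 10,000 to 25,000 cells. In MGUS, assuming roughly 3,000 to 5,000 nucleated cells per mm² of section, 5% gives about 500 to 800, with the maximum somewhat higher. A smaller radius would change the numbers, but solid sheets would still outscore scattered cells.

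Some errors will not cancel between groups, even with mixed batches. Touching cells in sheets are more easily merged during segmentation, which selectively undercounts myeloma. Fat, bone and core edges also remove different amounts of each window, and fattier MGUS marrow will score lower for that reason alone. These effects might plausibly reach twofold, whereas the expected gap is tenfold or more, so they should neither erase nor explain it.

The groups also differ in overall plasma cell burden, and a heavy diffuse infiltrate would score highly too. That matters if you want to claim clustering beyond what abundance predicts, which would need a comparison with labels shuffled among each biopsy's cell positions. Here, though, the high counts would come from real sheets, which are the accumulations you set out to measure.

I expect clearly higher scores in myeloma, typically many thousands or more against hundreds to around a thousand in MGUS, with a decisive rank test despite having only 13 MGUS patients. Any overlap should come mainly from myeloma cores that missed a sheet. You can fairly report this as greater peak plasma cell accumulation at the millimetre scale.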